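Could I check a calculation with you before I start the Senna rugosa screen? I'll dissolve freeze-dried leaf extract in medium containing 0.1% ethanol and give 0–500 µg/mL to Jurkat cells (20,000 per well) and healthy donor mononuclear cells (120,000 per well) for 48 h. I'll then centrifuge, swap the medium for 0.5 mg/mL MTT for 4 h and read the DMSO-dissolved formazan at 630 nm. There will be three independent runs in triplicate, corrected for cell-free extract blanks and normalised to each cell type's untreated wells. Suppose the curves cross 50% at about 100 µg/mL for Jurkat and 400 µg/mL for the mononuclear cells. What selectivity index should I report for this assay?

The selectivity index is the half-inhibitory concentration for the normal cells divided by that for the tumour cells, so what matters is whether either crossing point is materially distorted.

Ethanol could contribute toxicity that the untreated wells do not share. However, 0.1% is about 17 mM, which both cell types ordinarily tolerate for 48 hours. Substantial loss of viability generally needs several times more, so it is unlikely to move either curve appreciably. Including 0.1% ethanol in the control wells would remove even that small difference.

Plant pigments and polyphenols can absorb light or reduce MTT directly. Here the extract is removed before MTT is added, and cell-free blanks correct for most of the residue. Reading at 630 nm lowers the formazan signal, but does so proportionally in treated and control wells.

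The sixfold difference in seeding could also favour the mononuclear cells if uptake depleted the active compounds. Yet Jurkat cells have roughly four to six times the volume of resting lymphocytes and multiply during exposure, so the amounts of cell material are broadly comparable. Density is therefore unlikely to account for a fourfold gap.

The index to report is 400 divided by 100, or about 4, alongside both fitted IC50 values and the seeding densities. It describes fourfold selectivity in a 48-hour MTT assay. Because Jurkat cells divide and unstimulated mononuclear cells largely do not, it can include growth arrest as well as killing.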